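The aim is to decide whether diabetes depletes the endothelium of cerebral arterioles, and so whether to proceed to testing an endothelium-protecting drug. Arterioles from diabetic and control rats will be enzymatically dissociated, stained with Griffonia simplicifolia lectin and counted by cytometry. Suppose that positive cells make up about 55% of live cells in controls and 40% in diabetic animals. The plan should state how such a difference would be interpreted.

The lectin is the only marker of identity here, and it is being applied to digested rat arterioles. When these brain vessels are dissociated with Liberase TM and trypsin and stained in a buffer with EDTA, it binds smooth muscle and passes over endothelium. The supposed fall could therefore reflect a smaller share of muscle cells and would not establish endothelial loss. A control value just above half fits that reading, though size alone identifies nothing.

As this staining pattern is not the same in all labs, aliquots from both groups will be co-stained with lectin, anti-CD31 and anti-CD11b, using single-stain controls and a live singlet gate. Lectin-positive cells negative for both antibodies will be recorded as probable smooth muscle, then sorted and tested for Acta2 and Myh11. The lectin percentages will be read as endothelial only if the lectin labels CD31-positive cells and spares the others.

The decision to test the drug will rest on whether CD31-positive, CD11b-negative cells are fewer in diabetic animals, per amount of vessel digested.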